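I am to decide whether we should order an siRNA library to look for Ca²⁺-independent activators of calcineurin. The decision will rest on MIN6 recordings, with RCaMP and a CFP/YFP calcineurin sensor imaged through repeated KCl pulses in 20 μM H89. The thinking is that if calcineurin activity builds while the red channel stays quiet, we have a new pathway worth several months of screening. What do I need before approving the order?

A quiet red channel can't justify this purchase, because H89 flattens RCaMP in KCl-pulsed MIN6 cells while spikes continue. I need sister dishes expressing RCaMP with high-affinity YC-Nano50, omitting the calcineurin sensor because its colours clash. I'll pulse them identically, with and without H89, and confirm that both indicators respond without it. Reversible YC-Nano50 rises that track the pulses and exceed buffer-only responses will count as spikes. I expect them to persist, which removes our argument for screening. I'll hold the library order and request the YC-Nano50 plasmid.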